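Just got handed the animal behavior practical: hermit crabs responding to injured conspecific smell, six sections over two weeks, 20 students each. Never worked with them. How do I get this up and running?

I'd build it around a simple comparison of behavior before and after adding cue or plain seawater, and pilot it two weeks ahead. First ask whoever ran it last for the species, supplier and handout. I'm assuming marine hermits, such as Pagurus or Clibanarius.

1. Get about 90 crabs. Ten student pairs testing two each need 20 per section, so three groups can each be used once a week, leaving 30 for pilots and donors. Check collection and ethics rules.
2. Hold them in aerated tanks with established filters, at their source salinity and temperature. Provide plenty of spare shells, feed every other day, and monitor ammonia.
3. Make the cue out of students' sight. Chill at least three donors until unresponsive, crack the shell in a vise and kill them quickly by crushing. Start with about 1 g of tissue per 100 mL of seawater, strain through a coffee filter, pool, and freeze immediately at −20°C in portions to thaw just before each section. One batch saves donors and gives every section the same mixture. Freeze seawater blanks too.
4. Crustacean cues may not all survive freezing, so pilot the thawed cue against fresh cue and blanks, with about eight crabs each. Depending on species, they may withdraw, flee or become more active, because a dead neighbor also means a vacant shell. Build the handout around what yours do.
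5. Give each pair two dishes holding about 300 mL of seawater over a grid, a timer, and coded solutions with separate pipettes. Allow ten minutes of settling, record for five, add 2 mL gently, and record for five more. Score line crossings and time withdrawn.
6. Pool results across sections and compare the change in cue and control crabs, since ten per treatment will be noisy.

If only fresh cue works, make it just before each section. If the whole pilot is flat, try stronger cue, then add an empty shell and score investigations. Film the successful trials as backup data.

Rinse dishes without soap, keep cue water out of the holding tanks, and warn students that leaning over or bumping the bench will send the crabs into their shells.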